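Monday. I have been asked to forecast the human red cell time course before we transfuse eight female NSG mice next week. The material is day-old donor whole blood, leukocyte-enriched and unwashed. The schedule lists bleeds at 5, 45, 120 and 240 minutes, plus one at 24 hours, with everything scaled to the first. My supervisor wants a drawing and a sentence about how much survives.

Before drawing, I need to ask what will already have happened by minute five. Human cells start being sequestered almost immediately in these mice, so I will be assigning 100% to a depleted count. I was tempted to sketch a dip and partial recovery, but that dip belongs to the left of my first point.

With this preparation, I should see the return instead. I'll draw the line going up from 100%, staying above it at 120 and 240 minutes, and ending near zero the next day. I won't put a number on the peak. It varies, the evidence comes from one laboratory, and release from tissues is only an inferred explanation.

That scale also can't tell my supervisor what fraction of the dose survives. I'll add about 20 µl of washed fluorescent mouse red cells to each dose and save some mixture for flow. Recovery will be the human-to-tracer ratio in blood divided by that ratio in the mixture. A pilot sampled frequently from minute one will show me where our trough falls.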